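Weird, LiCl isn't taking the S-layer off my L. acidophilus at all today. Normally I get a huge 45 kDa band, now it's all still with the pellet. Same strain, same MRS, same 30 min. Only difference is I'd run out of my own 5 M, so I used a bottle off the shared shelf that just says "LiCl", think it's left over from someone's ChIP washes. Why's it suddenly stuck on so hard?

It's almost certainly the bottle. ChIP LiCl wash buffer is usually only 250 mM LiCl (sometimes 500 mM), with NP-40, deoxycholate, Tris and EDTA. That's ten to twenty times weaker than your usual solution, and you need molar concentrations to disrupt the noncovalent interactions holding the S-layer on. Even if it's the stock used to make the wash, it may not be 5 M. Your cells are probably fine, since the protein is still there in the pellet.

Give the bottle a shake. Lasting foam means detergent, and therefore wash buffer. If it doesn't foam, weigh 1 ml: 5 M LiCl comes to about 1.11 g, whereas a dilute solution will be close to 1.00 g.

To get your prep back:

1. Make fresh 5 M LiCl using 21.2 g of anhydrous salt in a final volume of 100 ml. Add it to the water gradually, because it gets hot, and let it cool before topping up. Use a dry, well-sealed jar, since damp LiCl will leave you under strength.
2. If you still have today's pellet, wash it twice in water or PBS to remove any detergent, then resuspend it thoroughly in the fresh LiCl for your usual 30 minutes.
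3. Spin, and dialyse or otherwise desalt the supernatant as usual, since that much salt distorts the gel. Run it beside the remaining pellet and today's failed extract. If the 45 kDa band is back, you have your answer.

The rescued material should do for a gel, but I'd start from a new culture for binding or reassembly work, because deoxycholate can make the cells leak cytoplasmic proteins into your extract.

If fresh LiCl also fails, restreak from your frozen stock and extract in parallel with LiCl and 4 to 5 M guanidine hydrochloride, which strips S-layers reliably, though usually with more contaminating protein.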